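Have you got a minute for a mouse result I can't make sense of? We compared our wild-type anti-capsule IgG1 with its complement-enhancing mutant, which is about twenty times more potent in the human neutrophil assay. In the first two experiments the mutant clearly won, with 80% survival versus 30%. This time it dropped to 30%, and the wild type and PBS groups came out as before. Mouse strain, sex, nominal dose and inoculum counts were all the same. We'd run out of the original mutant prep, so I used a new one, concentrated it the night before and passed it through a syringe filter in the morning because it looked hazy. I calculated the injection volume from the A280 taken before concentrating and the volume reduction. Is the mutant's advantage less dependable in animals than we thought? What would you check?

I suspect the new prep, and I wouldn't downgrade the mutant on this result. Your other groups behaved as before, and haze means protein was coming out of solution. The filter would have removed that material, so your calculation ignored losses in both the concentrator and the filter. The mice probably got much less than you intended. Some complement-enhancing mutations also promote self-association, making these antibodies harder to concentrate.

I'd check these in order:

1. Measure the dose you really gave. Read A280 on the leftover filtered material against its buffer, with A320 to check for scatter. A large shortfall would probably explain the result. If none remains, measure human IgG in any saved mouse sera, or repeat the handling on a small aliquot.

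2. Look for soluble aggregates by analytical size exclusion. They pass through a 0.22 µm filter, clear rapidly and can consume complement, so a normal A280 doesn't clear the prep. You want at least 95% monomer.

3. Test whether the batch was ever right. Compare the new prep before and after concentration with wild type in the neutrophil assay, at measured concentrations. If the twentyfold advantage is missing even before concentration, confirm the construct and intact mass. Check endotoxin too, particularly if the mice became ill unusually early.

For the repeat, use monomeric material and avoid concentrating it if you can, since a mouse will comfortably take 200 µL intraperitoneally. If you must concentrate, use short spins with mixing between them, and try histidine buffer around pH 6 if it clouds in PBS. Filter through a low-binding membrane, measure A280 afterward, and dose from that number. Reject anything hazy, save some dosing solution, and take a 24-hour antibody level from a few satellite mice.

If a verified prep still fails at comparable serum levels, run a dose response for both antibodies. With about ten mice per group, survival estimates are noisy, and the true advantage could be smaller than 80% versus 30%. Wild-type IgG1 can also do better with mouse complement than with human, so the dose gap in mice may be well under twentyfold. Before choosing doses, check whether it narrows in the neutrophil assay with 2.5% fresh serum from your strain, including a heat-inactivated control.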